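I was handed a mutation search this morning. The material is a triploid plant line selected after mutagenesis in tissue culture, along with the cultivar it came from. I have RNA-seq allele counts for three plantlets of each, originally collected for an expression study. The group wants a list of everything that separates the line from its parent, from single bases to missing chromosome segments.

Each library comes from a plantlet that inherited some of the culture's cell lineages, so my replicates may carry different deletions or be chimeras. If I demand agreement, one unusual plantlet can veto a deletion that most of the line carries. Pooling fails too: equal deleted and intact samples give an allele fraction near 1/6, which still looks heterozygous.

So I need sites heterozygous in every parental replicate, with depth above 10 and more than five reads per allele. I will plot each derived plantlet against these separately, seeking allele loss across neighboring, well-covered genes, with surviving heterozygous sites near 1/2. Comparisons between parental samples will show the noise. Partial losses and regions seen only once stay on my list. Only point markers must appear in all three replicates.

Three plantlets cannot tell me prevalence, and RNA could reflect allele-specific expression. I will ask for genomic sequencing of two sites per region in dozens of plantlets, several organs each, with parental controls, plus digital PCR for copy number.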